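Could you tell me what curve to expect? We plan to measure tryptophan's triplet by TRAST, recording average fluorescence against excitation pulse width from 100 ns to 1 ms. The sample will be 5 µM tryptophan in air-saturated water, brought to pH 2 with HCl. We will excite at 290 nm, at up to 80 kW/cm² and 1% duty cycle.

Your molecule will be divided between two forms of unequal brightness, and you will be timing its response to light. If excitation shifts the balance between such forms, the signal drifts until they settle. When that takes about as long as the process being measured, the two changes merge and can cancel.

At pH 2, tryptophan is a mixture of dim cations and brighter zwitterions. Excitation probably makes the carboxyl group more acidic, favouring the bright form. With only HCl present, proton exchange takes about a microsecond, while the triplet dims the signal at 1–3 µs. So expect a drop within 300 ns and then a rise over roughly 0.5–10 µs, just where you wanted a decay. A dark-state fit will report too little triplet, or none.

You can make the rise negligible with 40 mM HEPES. Although pH 2 is far outside its usual buffering range, it evidently speeds proton exchange about fortyfold, so that it finishes before the triplet builds up. Use 0.477 g per 50 mL, and titrate with HCl before making up to volume. Then run a 0–40 mM series at 80 kW/cm². A small rise can hide inside a decay, so confirm both that it disappears and that the curve stops changing shape.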